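Have you ever wondered whether the commonest product in a PCR tube was the commonest template?

Plant biologists meet this question when they clone a gene's transcripts. Duplicated first exons can yield two versions that amplify unequally, probably because their untranslated leaders differ. The scarcer version may supply most clones in every repeat, while another forward primer reverses the majority.

People who genotype by melting PCR products meet it too. An unnoticed variant beneath a primer probably makes one chromosome copy less efficiently, and an individual with two different alleles then resembles one with only the well-matched allele.

In both, the output reflects ease of copying as well as starting amount. Now to your proposal.

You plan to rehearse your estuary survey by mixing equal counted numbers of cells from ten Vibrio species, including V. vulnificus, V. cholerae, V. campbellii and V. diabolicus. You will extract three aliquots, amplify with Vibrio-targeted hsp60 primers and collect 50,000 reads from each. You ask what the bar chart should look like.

Your ten species share one reaction, as the two transcripts or two alleles do, and your bars correspond to the clone tally or melting curve. Expect three charts that agree with each other and are all uneven. Taken literally, they would show dominant species in a mixture that has none.

The analogies can't say which bars will rise. That comes from experience with this assay, which is still narrow. V. vulnificus and V. cholerae will probably each approach a quarter of the reads instead of a tenth. Each has an hsp60 copy on both chromosomes, which may contribute, though primer affinity may matter too, so please don't just halve them.

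Instead, sum both copies within each species, and divide every species' read share by 0.10 to obtain its efficiency. Then process uneven mixtures, divide their read shares by those efficiencies, and rescale to 100%. If that returns the proportions you put in, use the correction on your estuary samples.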